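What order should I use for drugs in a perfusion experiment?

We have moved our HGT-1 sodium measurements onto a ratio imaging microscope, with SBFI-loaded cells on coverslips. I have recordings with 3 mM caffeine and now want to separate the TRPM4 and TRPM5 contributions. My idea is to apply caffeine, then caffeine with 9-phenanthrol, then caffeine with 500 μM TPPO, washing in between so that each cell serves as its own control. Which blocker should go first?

Neither order will work. The spectrum of 9-phenanthrol overlaps SBFI's, and some stays behind after washing, contaminating later frames. TPPO at your concentration produces its own caffeine-sized rise in these cells, so adding both roughly doubles the response. That hides a real contribution, since TRPM5 knockdown eliminates the majority of caffeine's effect. Nicotine is a poor substitute because it lowers resting sodium. Following the same cell corrects none of this.

Prepare separate coverslips with TRPM4 siRNA, TRPM5 siRNA, non-targeting siRNA and mock transfection, and confirm silencing by qPCR. Image vehicle and caffeine coverslips from each group for 30 minutes. Average the background-corrected 340/380 ratios per coverslip, divide caffeine by vehicle, and subtract one. The fraction inhibited is 1 − response(silenced)/response(non-targeting). Repeat with at least four independent transfections, and check that the rise vanishes without external sodium.

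Lower TPPO doses may behave differently, so you can perfuse a dilution series alone. If one leaves the trace flat, compare combination minus TPPO with caffeine minus vehicle. Otherwise, let the knockdowns answer the question.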